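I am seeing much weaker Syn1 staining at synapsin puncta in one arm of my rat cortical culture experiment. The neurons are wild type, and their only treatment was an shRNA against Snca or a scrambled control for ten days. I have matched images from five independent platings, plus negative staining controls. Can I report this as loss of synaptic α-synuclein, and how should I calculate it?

Yes, your existing images will do. Syn1 needs backing from a C-terminal antibody when aggregation might cover its binding site, as in fibril-seeded cultures. Your wild-type neurons received only an shRNA, which lowers production, so weaker staining can be read as less protein. Draw regions from the synapsin channel, subtract background from the Syn1 signal, and take one mean per condition per plating. Percent loss is 100 × (1 − knockdown mean / scrambled mean). Give synapsin puncta density alongside it to show whether the number of synapses also changed.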